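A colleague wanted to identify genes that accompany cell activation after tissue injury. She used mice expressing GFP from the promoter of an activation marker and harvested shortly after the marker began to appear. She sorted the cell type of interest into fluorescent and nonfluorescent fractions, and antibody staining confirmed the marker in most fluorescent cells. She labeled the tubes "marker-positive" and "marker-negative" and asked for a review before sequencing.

Most people would first rerun both tubes through the cytometer and perhaps tighten the gates. That only checks separation by GFP. A reporter can trail a newly induced protein by days, so the fluorescent cells can be genuine while most marker-bearing cells sit in the other tube. Her staining supports only one of her labels.

She should co-stain GFP and the protein in that cell type at the same harvest time, with identically processed uninjured, injured nontransgenic and fluorescence-minus-one controls. Some reporters will show no delay, and this is how to find out.

The missing number is sensitivity, s, the proportion of protein-positive cells that show GFP. With v as the proportion of GFP-positive cells containing protein and p as the protein-positive proportion overall, contamination of the negative tube equals p(1 − s)/(1 − ps/v).

Suggested targets are s and v above 90% and contamination below 10%. Failing those, she should sort fixed cells by antibody, after piloting RNA recovery, or validate a later harvest. Her present tubes would then represent reporter-positive cells and a mixture. Any new negative fraction needs checking for the marker's protein and transcript.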